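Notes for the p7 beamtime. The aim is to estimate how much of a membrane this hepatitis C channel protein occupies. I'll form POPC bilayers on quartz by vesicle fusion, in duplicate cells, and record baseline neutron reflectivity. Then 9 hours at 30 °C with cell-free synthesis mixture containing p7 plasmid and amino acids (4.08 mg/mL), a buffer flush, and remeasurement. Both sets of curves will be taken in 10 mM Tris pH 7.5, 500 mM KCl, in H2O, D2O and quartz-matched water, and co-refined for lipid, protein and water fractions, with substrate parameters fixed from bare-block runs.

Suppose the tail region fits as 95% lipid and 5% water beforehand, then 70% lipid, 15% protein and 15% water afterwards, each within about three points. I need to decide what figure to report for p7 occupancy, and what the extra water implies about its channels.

I'll go through what touches this bilayer. The Tris, KCl and isotopic waters are present in both measurements, and the quartz is characterised separately, so they are unlikely to create the change. Only the second measurement follows nine warm hours in synthesis mixture and a flush. The amino acids total roughly 30–35 mM and should be harmless, but such mixtures also bring concentrated proteins, ribosomes, magnesium, often PEG and, if extract-based, residual membranes and enzymes. These can adsorb or loosen lipid, which the flush can then remove. A supported bilayer has no reservoir to refill the holes, and exposed quartz binds protein.

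Would that be enough to matter? Losing a tenth of the area would explain all the extra water, which is quite plausible after this treatment. Extract protein settling into defects would also fit as protein, because unlabelled p7 and other proteins have nearly the same scattering length density. Intact POPC resists adsorption, so much of the signal may be p7, but duplicates cannot establish how much.

Next I'll check whether channels could hold that water. A p7 hexamer puts roughly 35–40 nm³ of protein in the tail region. A lumen 3 nm long and 0.5–1 nm in radius holds about 2–9 nm³. At 15% protein, that gives roughly one to four points of water, against an observed increase of ten, give or take about four. Even if all the protein formed channels, they would probably explain only a minority of it.

I would report 15 ± 3% as total protein in the tail region, an approximate upper bound on p7 occupancy. I wouldn't add the water to it or treat the water as evidence of channels, since lipid loss and defects are the likelier main source. To get a p7 figure, I need a matched bilayer incubated and flushed with mixture lacking the p7 plasmid, or ideally p7 made from deuterated amino acids. Channel activity needs a separate conductance or flux measurement.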